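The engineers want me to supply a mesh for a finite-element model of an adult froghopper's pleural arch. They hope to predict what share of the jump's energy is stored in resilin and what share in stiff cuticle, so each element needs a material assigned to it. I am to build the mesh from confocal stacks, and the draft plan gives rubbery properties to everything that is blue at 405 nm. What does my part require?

Their energy shares depend on my material labels. Chitinous cuticle in this arch shines blue at 405 nm, so the draft would turn stiff elements into rubber and distort the prediction.

I will first give the arch a night in Acridine Orange (0.01 mg/ml in PBS with 1% Triton X-100). After clearing, I will take one stack at 488 nm, detecting 520–580 nm, and another at 405 nm, detecting 410–465 nm. Elements inside the dye-marked region will get resilin's properties, and blue elements beyond it will get those of cuticle.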